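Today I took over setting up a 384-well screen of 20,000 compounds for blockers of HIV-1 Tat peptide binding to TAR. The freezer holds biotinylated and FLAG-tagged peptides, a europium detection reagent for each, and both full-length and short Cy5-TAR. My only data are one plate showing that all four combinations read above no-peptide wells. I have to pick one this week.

Most people would take the brightest combination, probably streptavidin with full-length TAR. Much of that signal can be nonspecific, so real inhibitors would barely dent it. I will start with FLAG-Tat, europium anti-FLAG and short Cy5-TAR, accepting roughly five to ten times background. Swapping in bulge-deleted RNA or arginine-substituted peptide must push the 665/615 nm ratio toward the blank. A tenfold excess of unlabeled wild-type competitor should remove around two thirds of the signal, while unlabeled mutants should leave it alone. I will commit once I see that pattern.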